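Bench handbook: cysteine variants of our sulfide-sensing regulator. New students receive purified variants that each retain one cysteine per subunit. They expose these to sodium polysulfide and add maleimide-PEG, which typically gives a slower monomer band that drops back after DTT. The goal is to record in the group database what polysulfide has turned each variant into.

Entering "persulfidated monomer" now could misdescribe a sample that was all covalent dimer, since labeling can split sulfur bridges.

1. Withhold label from some treated protein to preserve its earlier form.
2. Run it unboiled beside the labeled and label-then-DTT portions. Use non-reducing SDS-PAGE, because reductant destroys bridges.
3. Record dimer/(dimer + monomer) from the unlabeled intensities, because labeled lanes can undercount crosslinks.
4. Enter "probable sulfur bridge" where dimer becomes PEGylated monomer, as the structure is only inferred. Reserve "persulfide or longer chain" for protein that began monomeric.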